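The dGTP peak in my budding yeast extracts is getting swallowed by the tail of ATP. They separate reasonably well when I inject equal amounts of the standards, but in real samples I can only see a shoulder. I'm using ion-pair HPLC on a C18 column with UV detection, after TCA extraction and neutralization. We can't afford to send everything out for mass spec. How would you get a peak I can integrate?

I'd remove the ATP with periodate and methylamine before injection. Yeast contains hundreds of times more ATP than dGTP, so equal standards make the separation look better than it is. Periodate attacks the adjacent hydroxyls on ribonucleotides, which dNTPs lack.

1. Make a realistic test mixture, with ATP at your extract concentration and about 300-fold less dGTP. If that reproduces the shoulder, ATP excess is the problem. If it separates well, suspect residual TCA or salt, and repeat the neutralizing extraction or inject less.
2. As a starting point, add fresh sodium periodate to about 20 mM in neutralized extract and incubate for a few minutes at 37 °C in the dark. Add methylamine, adjusted to pH 7.5 with phosphoric acid, to about 150 mM and incubate for 30 minutes. Quench with excess rhamnose and chill.
3. Check recovery by spiking dGTP into a split sample before treatment. dGTP is the dNTP most vulnerable to losses in this procedure, so use the mildest treatment that clears ATP and process your standards identically.
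4. Read near 254 nm, confirm the peak with the spike, and run a reagent blank. Keep an untreated aliquot for measuring NTPs, especially if you normalize to ATP.

If recovery is poor or breakdown products interfere, switch to boronate affinity cleanup, which is well established for yeast extracts. Load in ammonium carbonate at about pH 8.9 with 15 mM magnesium chloride. Ribonucleotides bind, and you collect the dNTPs in the flow-through.

If ATP tails even when dilute, replace the guard column and try a shallower gradient, though that alone is unlikely to overcome the excess. Should the cleaned-up peak be too small, extract more cells or use a polymerase-based dNTP assay validated against ribonucleotide interference.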